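After ten magnetic washes, a person purifying bacterial magnetic particles would reasonably take the remaining iron to be free particles. My reading says otherwise. Whole cells are magnetic too and can persist, so poor cell breakage can look like high yield, probably because their iron joins the count.

I find something similar with polyamine-coated nanotubes. Weight lost on heating in oxygen is called coating, but the tubes probably burn with it, at temperatures that bare tubes tolerate. The bare-tube blank therefore misses the excess. The chemistry is unrelated, but both methods assign a mixed sum to one ingredient.

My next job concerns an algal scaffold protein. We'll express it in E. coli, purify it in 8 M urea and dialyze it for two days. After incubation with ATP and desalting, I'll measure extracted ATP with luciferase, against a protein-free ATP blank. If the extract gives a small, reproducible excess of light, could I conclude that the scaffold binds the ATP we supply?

My light is another sum, indifferent to where the ATP originated. Any that accompanied the scaffold through purification would resemble the iron in surviving cells, and my blank, like the bare tubes, wouldn't reproduce it. I might announce uptake where none occurred. Unlike early burning, though, this contribution exists before mixing, so a separate control should expose it.

Protein can retain ATP and ADP after 6 M urea and extensive dialysis, apparently from E. coli. With only traces in one protein to go on, I can't say whether mine will after 8 M. So the excess alone would be inconclusive. I'll carry the same batch through incubation, desalting and extraction without ATP, with its own buffer blank. After expressing both results per recovered monomer, I'll subtract this baseline and claim additional binding only if the remainder clearly exceeds the scatter between replicates.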